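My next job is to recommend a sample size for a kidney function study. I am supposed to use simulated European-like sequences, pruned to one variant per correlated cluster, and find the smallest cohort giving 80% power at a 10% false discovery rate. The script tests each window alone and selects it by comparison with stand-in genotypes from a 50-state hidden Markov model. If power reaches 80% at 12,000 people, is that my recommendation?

That power only counts if the error rate really is 10%. The stand-ins are knockoffs, meaning synthetic negative controls, and this 50-state version runs above target for rare and common variants in European-like simulations with windows tested alone. I would be promising power obtained at a looser error rate than we specified.

So calibration comes first. I'll simulate a few hundred traits on an ordinary 200 kb segment, recording which variants are causal. From each run I want the proportion of selected windows that contain none, with zero for an empty list. I'll average within each variant class, raising the signal if selections are scarce.

If either mean is clearly over 10%, merely reporting it won't meet my brief. I'll change to five jointly generated sets of sequential knockoffs, which keep to target in these pruned simulations. They come from regressing each variant on correlated neighbours and their existing knockoffs, then adding permuted residuals to the fit. I'll recheck the error rate, redraw the power curve, and recommend the size at which that curve reaches 80%.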